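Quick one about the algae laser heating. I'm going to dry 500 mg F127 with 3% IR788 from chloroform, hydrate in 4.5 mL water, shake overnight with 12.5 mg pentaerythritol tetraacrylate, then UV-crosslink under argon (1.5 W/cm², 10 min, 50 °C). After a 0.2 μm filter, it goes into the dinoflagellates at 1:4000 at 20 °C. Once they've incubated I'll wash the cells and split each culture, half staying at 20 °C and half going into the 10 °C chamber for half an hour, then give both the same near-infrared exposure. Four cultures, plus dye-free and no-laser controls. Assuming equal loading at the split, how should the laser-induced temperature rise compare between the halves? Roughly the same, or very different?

Let's start with what sets the rise: absorbed power, heat capacity and heat loss. We have equal dye and equal light, and water's thermal properties barely change between 10 and 20 °C. For a large difference, cooling would have to change how much light the dye absorbs.

Could it? F127 micelles come apart on cooling and dilution, which could let a hydrophobic dye aggregate and shift its absorption away from the laser. We start at about 10% polymer and dilute to roughly 0.0025%, far below the critical micelle concentration at either temperature. But we have also polymerised the tetraacrylate within the cores, forming a network that traps the chains and holds the particles together when cold or dilute. The cores may hydrate somewhat at 10 °C, but we would need a large absorbance change within half an hour, which is unlikely in stabilised particles. A modest change in fluorescence hardly matters, since dyes like this already turn most absorbed light into heat.

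We might also bleach some dye under that strong UV, or lose some on the filter. That could shrink the signal, but it happens before the split and affects both halves equally.

So we should expect roughly the same temperature rise, with the chilled half ending about 10 °C cooler because it started there. We keep each half in its own surroundings during exposure and measure against its matching no-laser control, so that baseline drift isn't counted as heating.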